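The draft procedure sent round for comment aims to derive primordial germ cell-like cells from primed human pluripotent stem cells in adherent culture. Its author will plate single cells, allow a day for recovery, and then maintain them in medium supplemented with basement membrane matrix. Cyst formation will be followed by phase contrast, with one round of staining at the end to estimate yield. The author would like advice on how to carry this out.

A recovery day before differentiation is standard practice, and nearly everyone would write it in. Here it may cost you the product. Cultures given Geltrex the day after seeding consist mostly of epiblast-like cysts or amniotic tissue at day 5, with germ cell-like cells absent. When the overlay starts at 2 hours, germ cell-like and amnion-like cells are both present by day 3, and no BMP4 needs adding.

My main request is therefore to lead with the 2-hour schedule, unaltered, and retain your version as the comparator.

1. Coat the wells with 1% Geltrex, allowing for two schedules and two fixation days.
2. Use a common suspension to seed 30,000 cells/cm² in mTeSR supplemented with the ROCK inhibitor Y-27632 at 10 µM.
3. At hour 2, replace the medium in the early arm with medium containing 4% (v/v) Geltrex and the same inhibitor concentration.
4. At hour 24, put both arms into 4% Geltrex medium lacking Y-27632. Refresh it every day.
5. Sample both arms on day 3 and again on day 5. Calculate yield as cells jointly positive for TFAP2C, NANOG and SOX17 divided by all cells. The early arm should reach a few percent on day 3.

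Drop cyst formation as a sign of success, since well-formed cysts can accompany a yield of zero. Keep both sampling days: timing probably underlies the contrast above, but that contrast also involves different endpoints and different overlap between matrix and inhibitor. This design matches the endpoints and tests timing and overlap as a package.

Write the decision rules into the procedure. Failure in both arms calls for checking the line, matrix and staining. A late arm that draws level means waiting only postpones induction. A clear early advantage on both days means you should adopt the full 2-hour schedule and delete the recovery day.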